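# Tracking from the human anterior cingulate to lateral frontal cortex and insula

Tractography from the human anterior cingulate cortex (ACC) yields sparse connections to the insula and ventrolateral prefrontal cortex (vlPFC), although macaque tracing shows both routes. With constant-solid-angle (CSA) orientation functions and a small seed at the cingulate sulcus's anterior tip, expect to miss the insular route, through the extreme capsule, in about 70% of people.

Anterior–posterior orientations dominate deep frontal white matter and keep streamlines from traveling laterally. Large human bundles might explain this dominance, but so might limited angular resolution, in which case a sharper model could suffice. The longer human path may also hinder tracking.

Dividing amplitudes by their across-subject standard deviation (SD) strengthens both routes and recovers the insular one in roughly nine in ten people missing it. From the dorsal ACC, dorsolateral prefrontal connections gain about as much. Whether the new streamlines follow real axons isn't established: the division may simply flatten the functions.

This applies to a large young-adult cohort at 7 T, with CSA and b-values up to 2000 s/mm². Neither the failure nor the fix is established for constrained spherical deconvolution, higher b-values in humans or 3 T. High-resolution post-mortem macaque scans show both routes without correction.

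1. Track with your usual model and anatomical constraints from a 5 mm diameter seed on the white matter surface at the sulcus tip. If both routes appear reliably, keep the uncorrected tracking.
2. Otherwise, define the crossing region. In the coronal slice at the sulcus tip, draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Build a square upward from it, extend it equally forward and backward into a cube, and keep the white matter.
3. Align subjects so that voxels and orientations correspond. Order-6 CSA functions sampled on 362 shared directions are a workable choice.
4. Compute the across-subject SD for each voxel v and direction d. Within the region, in each native space, calculate F′(v,d) = F(v,d) / SD(v,d). As precautions, floor near-zero SDs and restore each voxel's total amplitude.
5. Track again with unchanged settings. Use probabilistic tracking for densities and deterministic tracking to inspect trajectories.

To check selectivity, compare reweighting with simple flattening of the same region. Count streamlines to the insula, vlPFC and a lateral target that tracers show is weakly connected. If reweighting is more selective, use it. If flattening does as well, try a sharper model or higher b-values. If you cannot compare, reweight only for tracer-supported routes.

Whenever you reweight, report both corrected and uncorrected results, and rest the case for the connections on macaque anatomy.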